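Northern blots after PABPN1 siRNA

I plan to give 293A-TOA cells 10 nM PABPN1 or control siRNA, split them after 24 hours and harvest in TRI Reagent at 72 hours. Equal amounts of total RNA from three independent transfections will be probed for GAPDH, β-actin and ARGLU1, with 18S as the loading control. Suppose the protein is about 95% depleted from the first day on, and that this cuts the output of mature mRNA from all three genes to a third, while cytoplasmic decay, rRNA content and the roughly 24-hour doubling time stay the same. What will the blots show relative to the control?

I need to know how quickly each mRNA pool approaches its new level. GAPDH and β-actin messages are long-lived, so my first worry is that molecules made before the knockdown could hide the reduced output.

Those molecules disappear from my lanes in two ways: they decay, and growth dilutes them against total RNA. If I conservatively start the effect at 24 hours, I have 48 hours, or two doublings. The level relative to control is then one third, plus two thirds multiplied by the fraction of the old pool remaining. Even for a perfectly stable message, that fraction is a quarter, giving 0.50. With a rough half-life of 24 hours it is a sixteenth, giving 0.38, and with 8 hours I get about 0.34. Masking would require both very slow decay and little growth, which the stated doubling time rules out.

Could normalisation cancel the drop? Most total RNA is ribosomal, and rRNA content is unchanged, so equal loading and 18S both preserve the comparison. Even if all mRNA fell, it makes up only a few percent of the mass. I would just keep the abundant 18S signal below saturation.

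I expect the mature bands for all three genes to be clearly weaker, at roughly 35 to 40% of control, with 18S unchanged. ARGLU1, probably the shortest-lived, should sit nearest one third, while GAPDH and β-actin may be slightly higher.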